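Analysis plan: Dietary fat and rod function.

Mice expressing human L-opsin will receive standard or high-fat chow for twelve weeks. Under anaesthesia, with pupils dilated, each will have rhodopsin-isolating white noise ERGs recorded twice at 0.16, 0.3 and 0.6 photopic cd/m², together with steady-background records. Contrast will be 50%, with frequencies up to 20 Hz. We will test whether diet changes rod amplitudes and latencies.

Trough-then-peak scoring can mislead in this strain at about 2.5 to 10 cd/m², where the rhodopsin response may become an inverted cone-like waveform that needs separate reporting. Our brightest background is 0.6 cd/m², within the range that gives the normal rod shape. We will therefore score all three levels conventionally.

Recordings and noise will be cross-correlated with rhodopsin excitation. We will locate N1 near 32 ms, P1 near 60 ms and N2 between 105 and 140 ms. Because laboratories do not all obtain the same results, the analyst will confirm during routine trace review that these landmarks fit.

Both troughs will be measured against the mean of the opening 6 ms, and P1 against N1. Latencies will run from zero lag, and reproducibility will be assessed by pointwise correlation of the duplicates. A roughly fourfold decline in N2 across these backgrounds is expected in normal animals.

Each measure will enter a mixed model with diet, luminance and their interaction as fixed effects and mouse as a random effect.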